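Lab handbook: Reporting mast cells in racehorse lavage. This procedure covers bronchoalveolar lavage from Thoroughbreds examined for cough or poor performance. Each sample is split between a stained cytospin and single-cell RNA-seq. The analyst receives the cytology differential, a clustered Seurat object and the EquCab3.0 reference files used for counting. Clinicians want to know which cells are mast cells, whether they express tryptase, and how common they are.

Tryptase appears to be labelled RET in this assembly's annotation, reportedly NCBI release 103. Searching for TPSAB1, TPSB2 or unnamed loci can therefore fail even when counts are plentiful.

1. Locate the cluster expressing MS4A2, FCER1A, LTC4S, HPGDS and GATA2. This establishes mast cell identity without relying on tryptase.
2. Sort its markers by fold change and examine biologically implausible names, starting with RET. A misnamed gene keeps its true expression pattern, so it should rank highly.
3. Extract or translate the candidate's protein from the supplied reference, and align it with human tryptases. Require high homology and conservation of the catalytic histidine, aspartate and serine. Expect roughly 275 residues, against roughly 1,100 for true RET. This step matters most, because other releases or providers may already name the gene correctly.
4. If RET passes, run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")`. The signal should overlap MS4A2 and FCER1A, as expected of a mast cell product.
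5. Write "tryptase (annotated as RET)" on figures, so readers can trace the counts. The evidence is strong but indirect, and does not tell TPSAB1 from TPSB2.
6. Fix the gene mapping before orthologue conversion or pathway analysis, since either would treat the counts as a receptor tyrosine kinase.
7. Report the cluster's proportion beside the cytospin differential. Sequencing tends to recover fewer mast cells and granulocytes, so a small cluster does not prove rarity. Do not expect relaxed filters to bring those cells back.

For future samples, loading within an hour in medium with serum and RNase inhibitor may improve overall proportions. The evidence is thin, and this has not been shown to rescue mast cells, so judge any benefit against your own matched slides.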